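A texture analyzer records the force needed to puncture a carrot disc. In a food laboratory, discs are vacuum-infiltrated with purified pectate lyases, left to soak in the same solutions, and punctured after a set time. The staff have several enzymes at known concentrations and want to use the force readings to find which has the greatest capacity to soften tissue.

Firmness falls as pectin is cut. Before the response saturates, we can write roughly:

Loss of force = k × c × t × f(pH) + b.

Here k is the enzyme's softening ability, c its concentration, t the time, f its fraction of peak activity, and b the loss caused by buffer alone.

We want to compare k. Matching c and t removes two factors. Matching pH does not remove f, because each enzyme has its own curve. An enzyme twice as capable, working at a tenth of its peak, would look five times worse than a rival at its optimum.

We must therefore bring every f near one. Measure polygalacturonate cleavage at 235 nm from pH 3.8 to 10, dialyze each enzyme into phosphate-free buffer at its peak, recheck activity, and equalize protein and calcium.

Now b differs between treatments, so subtract the loss in discs soaked in each enzyme's final dialysate.

This model is approximate, and you can check the effect in carrot by also running a common buffer. Report each result with its pH.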